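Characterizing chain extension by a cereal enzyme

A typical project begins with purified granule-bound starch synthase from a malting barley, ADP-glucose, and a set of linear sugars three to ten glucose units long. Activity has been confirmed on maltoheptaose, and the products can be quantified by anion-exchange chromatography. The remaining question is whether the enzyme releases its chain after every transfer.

The answer depends on the acceptor's degree of polymerization (DP). This enzyme appears distributive on short chains and modestly processive from about DP8, where activity rises roughly threefold. DP7 alone is a poor probe, since rapid recapture of its products imitates processivity.

First measure initial rates across the set at equal, subsaturating molarity. Then incubate DP10 and DP3 separately at 5 mM with 7.5 mM ADP-glucose. Sample from a few percent conversion, stopping at donor depletion, after which reversal can distort the profiles.

Use the measured relative rates, k, to predict molar concentrations, c, for an enzyme that always releases its product:

dc(n)/dt = k(n−1)c(n−1) − k(n)c(n).

Hold k constant above DP10, then test alternatives. Compare both reactions with the prediction at equal glucose incorporation. An excess tail that appears while acceptor still exceeds its first product suggests processivity. Check that the multiply extended share of DP10 products remains positive when extrapolated to zero conversion.

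Report each length separately. The evidence for retention is indirect, and the threshold should be located afresh for other enzymes or with amylopectin present.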